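Within five minutes, cultured fly cells can release a large share of the fluorescent dextran they have swallowed. An actin inhibitor slows both the swallowing and the release. Label for long enough, and treated cells glow as brightly as controls, concealing a severe defect in uptake.

Something similar may happen in mice. Macrophages that move poorly can still reach normal numbers in an inflamed abdomen, possibly because they are slow to leave as well as slow to come. In each case we see only a balance, which cannot tell us either flow.

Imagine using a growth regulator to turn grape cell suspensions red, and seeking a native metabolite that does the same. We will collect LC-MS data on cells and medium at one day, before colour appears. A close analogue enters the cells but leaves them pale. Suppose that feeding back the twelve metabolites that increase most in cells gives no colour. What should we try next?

Those twelve were chosen on a balance too. Synthesis corresponds to dextran entry or macrophage arrival, and consumption and export to their departure. If the regulator speeds removal more than supply, a useful metabolite goes down, and testing the next twelve increases will miss it again. A shorter labelling pulse rescues the fly assay, but we have no label, so we must look outside.

In fat cells, a metabolite that decreases can reproduce a drug's effect, possibly because it is exported. For grape this is a suspicion worth testing. Run a targeted comparison of vehicle, regulator and analogue, including the decreases. Favour changes peculiar to the regulator, whatever their size. Reopen the raw medium files, integrate each candidate without a threshold, and promote those that rise. Then feed those exact molecules at several doses, scoring colour and viability.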